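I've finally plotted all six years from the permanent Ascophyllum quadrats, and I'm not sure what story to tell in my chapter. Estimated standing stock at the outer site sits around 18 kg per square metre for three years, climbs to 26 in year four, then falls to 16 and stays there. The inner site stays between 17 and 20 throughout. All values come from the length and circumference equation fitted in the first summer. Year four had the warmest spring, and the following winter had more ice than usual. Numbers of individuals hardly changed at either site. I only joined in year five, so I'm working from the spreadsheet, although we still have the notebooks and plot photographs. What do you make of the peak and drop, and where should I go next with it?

I wouldn't yet write this as warm spring growth followed by ice damage. A 44% gain in a year is large for established Ascophyllum, and the inner site didn't respond. My first suspicion is inflated circumference in year four. Plot length and circumference separately, then consider these explanations.

1. The measuring may have changed. If circumference is squared, 20% more explains the whole peak. Check the notebooks for different observers, tape tension or dates, since spring receptacles add bulk, and verify the spreadsheet formulas.
2. The bundles may have held mussel spat or epiphytes, especially if taped at the widest point. Look for them in the photographs, and for notes about gritty or clumped plants. Pulling apart shoots bound by mussel threads breaks them, and fouling adds drag, so real losses could have followed a false peak. If you find mussels, calibrate a new equation for future surveys using circumference 2 to 3 cm above the holdfast, which is less precise but leaves the tangle intact.
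3. The growth may be real, in which case expect longer plants and visibly fuller plots. Unbroken shoots form roughly one bladder a year, so measuring between bladders at both sites can still test whether year four was exceptional.

Ice remains plausible for the drop, because it can remove fronds while leaving holdfasts. Shorter plants and broken tips in year five would fit that, though handling damage can look similar. Your arrival also coincides with the drop, so measure some plants alongside your predecessor if possible.

If the records can't settle it, show all six years, flag the peak, and test whether 18 to 16 exceeds the variation among quadrats.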